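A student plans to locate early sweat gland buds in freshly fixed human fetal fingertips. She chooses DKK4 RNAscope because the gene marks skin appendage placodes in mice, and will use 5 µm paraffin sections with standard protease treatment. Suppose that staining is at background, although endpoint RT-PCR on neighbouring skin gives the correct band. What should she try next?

Model answer: Her expectation rests on another species and on an assay that detects traces. Neither establishes that there is enough target to see, so a correct negative can be mistaken for technical failure.

She could waste her sections adjusting protease times. In uncultured human fetal hair placodes, DKK4 is essentially undetectable in situ despite expression of other WNT targets, for reasons unknown. Sweat gland buds may behave likewise, though that needs testing.

She should locate buds by morphology and try EDAR on adjacent sections, where signal would also confirm RNA preservation. She should then test the DKK4 probe on hair-bearing human fetal skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside vehicle. Blank stimulated explants call for troubleshooting the probe and stimulation. If they stain while EDAR-positive buds do not, she should report DKK4 as below detection and switch markers.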